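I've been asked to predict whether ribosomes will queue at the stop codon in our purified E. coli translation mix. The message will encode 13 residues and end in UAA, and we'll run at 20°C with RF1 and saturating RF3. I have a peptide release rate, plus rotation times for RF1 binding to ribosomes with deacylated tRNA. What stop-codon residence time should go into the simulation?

Summing my two inputs gives about a second, which would badly understate queuing. Those rotation times describe ribosomes that have already terminated, and they skip a long pause that occurs the first time round. Release doesn't account for it. With 13 residues at 20°C, I should expect roughly 15 s before rotation, despite all that RF3. Values from 30°C won't serve either, since the pause there is only about a second. I'll start with peptide-bearing complexes at 20°C, measure from first RF1 arrival to rotation, and build the residence time on that.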